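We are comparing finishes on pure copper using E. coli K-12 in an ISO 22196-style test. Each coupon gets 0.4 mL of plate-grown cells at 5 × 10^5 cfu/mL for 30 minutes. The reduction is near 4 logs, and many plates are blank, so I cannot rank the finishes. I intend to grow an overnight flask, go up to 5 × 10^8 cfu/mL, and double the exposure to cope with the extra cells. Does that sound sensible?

Use the denser suspension, but stay with plates and 30 minutes. The flask and the longer exposure are the changes most likely to alter your answer.

It is natural to expect extra cells to soak up the dissolved copper. Yet in wet films on the metal, E. coli's log reduction seems to change little between 10^5 and 10^9 cfu/mL, and a binding calculation can underestimate killing by two logs or more. Continued ion release and contact killing might explain this, although that is untested.

1. Fix the pre-culture. Liquid-grown cells are less susceptible, so harvest more plates of the same age. Make every suspension in 1/500 nutrient broth.

2. Incubate inert controls for the same time at each density, and calculate R = log10(control count / copper count).

3. Predict survivors as density × film volume × 10^(−R). At R = 4, your present inoculum leaves about 20 per coupon. The proposed one should leave about 20,000, so plate several dilutions.

4. Test that prediction, because the supporting evidence is limited and findings differ among labs. Run 5 × 10^5, 10^7 and 5 × 10^8 cfu/mL side by side from at least three independent cultures. Regress R on log10 density, and see whether the slope's confidence interval excludes a change that would affect your comparison. Coupons without survivors give only lower bounds on R. Leave out your old runs, since R can drift by about a log between experiments.

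5. If you want a different R, choose the exposure from a time course with your own cells on fresh, identically handled coupons.

6. Verify that recovery stops the killing. A small inoculum should survive equally well in saline, fresh recovery medium and recovery medium pre-incubated with copper. Full-strength nutrient broth is a good candidate.

Then compare the finishes within the same runs, and declare the higher inoculum as a departure from the standard.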